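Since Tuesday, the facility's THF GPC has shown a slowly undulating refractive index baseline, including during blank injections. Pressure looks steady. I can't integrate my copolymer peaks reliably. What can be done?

A slow wave with steady pressure is most often temperature reaching the RI detector. Check whether the air conditioning or instrument surroundings changed on Tuesday, and log room temperature beside the baseline. If they track, block the draught, insulate the tubing from the columns, and hold both oven and detector at 35 to 40 °C.

Next likeliest is the THF, especially if the bottle was changed or topped up, since absorbed water and air shift its refractive index. Use a fresh bottle with the same stabiliser, check the degasser, and purge the reference cell for 20 to 30 minutes. Close the purge valve and let everything settle for a few hours.

For a quick distinction, stop the flow and keep recording for a few wave periods. Continuing waves point to room temperature or the detector itself. If they stop, restart with a restrictor in place of the columns. Returning waves implicate the solvent, degasser or pump, while a flat trace suggests a cycling oven or dirty columns, which you can flush overnight to waste with the detector disconnected. Request service if waves persist without flow in a stable room.

Once it is flat, check a polystyrene standard and rerun your samples, since baseline errors distort Mn and dispersity. Meanwhile, UV detection can serve if your copolymer absorbs, though its response depends on composition.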